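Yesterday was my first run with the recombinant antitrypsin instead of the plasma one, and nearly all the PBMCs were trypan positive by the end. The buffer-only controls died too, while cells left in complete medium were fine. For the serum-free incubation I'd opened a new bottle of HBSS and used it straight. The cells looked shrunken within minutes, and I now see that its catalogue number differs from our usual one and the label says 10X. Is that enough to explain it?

Yes, that fully explains it. Undiluted 10X HBSS is roughly 2,800 mOsm/kg, against about 290 in blood, so it pulls water out of cells almost immediately and soon kills them. That fits the rapid shrinkage, the dead buffer controls and the healthy cells in complete medium. The run tells you nothing about the recombinant antitrypsin either way.

Repeat with fresh cells and your usual 1X HBSS. If you need to use the new bottle:

- Dilute one part with nine parts sterile, endotoxin-free water, since monocytes respond to traces of LPS.
- Add sodium bicarbonate to 0.35 g/l if your usual buffer contains it, as concentrates normally omit it. That is about 4.7 ml of 7.5% stock per litre.
- Check that the pH is 7.2 to 7.4, then filter sterilise.
- Confirm that calcium and magnesium match your usual formulation, because they affect adhesion and clumping.

Discard yesterday's cells and supernatants, and remake any protein dilutions prepared in the concentrate. If you dissolved or exchanged the whole recombinant stock into it, desalt it into 1X and check elastase inhibition before using it.

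On the repeat, keep both controls and run the plasma protein alongside at the same molarity. Look at the cells after ten minutes, and expect viability above about 90% in the buffer control at the end of a short incubation. Write 10X on the cap and shelve that bottle away from the working buffers so that it doesn't catch the next person.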